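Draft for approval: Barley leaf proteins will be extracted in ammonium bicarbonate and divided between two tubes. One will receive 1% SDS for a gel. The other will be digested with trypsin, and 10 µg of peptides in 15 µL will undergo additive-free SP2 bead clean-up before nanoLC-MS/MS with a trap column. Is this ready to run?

Comments: A preparative reagent can follow a sample into the measurement and weaken it. Blood glutathione assays, for example, read low after dichloromethane extraction, probably because dissolved solvent slows the detecting enzyme. In SP2, SDS becomes troublesome as input falls: 5% is manageable at 250 ng, but 1% at 10 ng forfeits about three quarters of identifications. Nanogram digests are better protected with 0.01–0.1% mixed-length polyethylene glycol.

To carry over, however, SDS must enter the digest, and yours goes only into the gel tube. Nor would polyethylene glycol add identifications at 10 µg. Proceed as drafted.

1. Add 6 µL of carboxylate beads (50 µg/µL) and 399 µL of acetonitrile.
2. Stand for five minutes, magnetise, and wash twice with acetonitrile.
3. Elute twice with 54 µL of 2% acetonitrile, centrifuge, concentrate and acidify.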